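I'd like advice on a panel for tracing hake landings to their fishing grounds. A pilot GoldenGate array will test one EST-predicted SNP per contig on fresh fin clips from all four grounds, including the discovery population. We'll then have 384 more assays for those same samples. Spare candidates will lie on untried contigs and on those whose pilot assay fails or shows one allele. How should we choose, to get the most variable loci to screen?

Degraded market samples are the usual concern in traceability, but your marker development uses fresh tissue.

I would look instead at the two ways a pilot can leave you without a marker. A test that returns no answer says little about the prediction being tested. A test that works and contradicts the prediction also weakens any others built on the same evidence.

A failed assay probably has an intron or variant under an oligo, which another site can escape. A clean, single-allele result questions the reads themselves, and those reads probably support the contig's other candidates. Treat both outcomes alike, and you will either discard good contigs or spend slots on poor ones, leaving fewer loci with which to separate the grounds.

In these panels, monomorphism carries over strongly within a contig, while failure hardly does. Failed contigs yield about as well as untried ones, at roughly one marker per two assays, and monomorphic contigs give about one per three. The evidence for those sizes is thin, so use them for provisional budgeting.

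Label every pilot contig by outcome, setting aside probable paralogues with heterozygosity above about 0.9. Put untried and failed contigs into a single top tier, keeping new oligos off the failed sites. Fill your 384 slots from that tier, and turn to monomorphic contigs only when it runs out, however attractive their design scores.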